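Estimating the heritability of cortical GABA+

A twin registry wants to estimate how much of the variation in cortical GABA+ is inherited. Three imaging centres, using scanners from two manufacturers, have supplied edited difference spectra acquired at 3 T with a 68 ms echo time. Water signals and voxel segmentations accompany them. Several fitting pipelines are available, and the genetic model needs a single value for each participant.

Only about half of the edited peak at 3.0 ppm is GABA. The remainder is macromolecular, and a feature of unknown origin lies at 3.2 ppm, just 25 Hz or so away. Calling these G, M and X, the local spectrum is

S = G + M + X + noise.

The target is G + M. A metabolite-only model divides the same spectrum into a GABA component C, a baseline B and a residual R, so

C = G + M + X + noise − B − R.

If B is zero and R is pure noise, then C = G + M + X. A perfect-looking fit therefore implies that GABA has widened to include X. Variation in X then passes for variation between twins and can distort heritability. A constrained C leaves X largely in R, looking worse while probably measuring better. If B instead bulges upward, C loses wanted signal. The procedure follows from this accounting.

First, and most importantly, superimpose the group averages of S, each component, B and R for each manufacturer. Accept fits in which no component spans 3.2 ppm and B does not rise beneath 3.0 ppm, even when R is larger.

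Second, give M its own term where possible:

M(f) ∝ exp[−4 ln 2 × ((f − f₀)/14 Hz)²],

with f₀ at 3.0 ppm and the area scaled to two protons. Hold B stiff, report G + M, and verify that neither term has spread into X. The improvement is usually small.

Third, use anatomy. For grey matter fraction p, concentration is approximately c(white) + p × [c(grey) − c(white)], which increases with p. Unrelated signal dilutes that relationship. Take each pipeline's water-referenced estimates without tissue correction, multiply by (global median)/(site median), remove bivariate outliers and rank-correlate with p.

Fourth, bootstrap the differences between pipelines' correlations, resampling twin pairs together, and set aside a clearly inferior pipeline. Sixty independent people give an uncertainty near ±0.25 per correlation, so small samples or a narrow range of p leave the decision to the first step.

Tracking p does not prove accuracy, and broadening is inferred from fitted shapes. Tuned fits, other populations and macromolecule-suppressed scans need their own inspection.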